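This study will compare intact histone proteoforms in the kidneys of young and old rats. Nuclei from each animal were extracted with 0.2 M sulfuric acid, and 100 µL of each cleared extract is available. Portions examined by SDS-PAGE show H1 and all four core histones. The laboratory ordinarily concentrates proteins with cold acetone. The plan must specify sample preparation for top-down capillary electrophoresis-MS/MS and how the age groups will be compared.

**Choice of cleanup.** Acetone precipitation is unreliable for histones eluted from gels into basic SDS buffer, where H1 can disappear and +98 Da satellites can form, the latter probably through base-driven condensation of acetone. Such eluates are better precipitated with about 25% trichloroacetic acid. The present samples are in sulfuric acid, and the portions used for gels will not enter the mass spectrometer. Acetone will meet neither base nor SDS, so the laboratory's ordinary method will be used.

**Preparation.**

1. Samples will be coded and processed in batches containing both ages. A five-histone standard in the same acid will accompany each batch.
2. Each 100 µL extract will receive 1 mL of prechilled acetone and stand at −20 °C overnight.
3. Protein will be collected at 16,000 × g for 10 minutes at 4 °C, and the supernatant will be discarded.
4. Pellets will be washed twice with 500 µL of cold acetone to remove residual acid, with centrifugation after each wash.
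5. Pellets will be air-dried, dissolved in LC-MS water and dried under vacuum.
6. The acetone-free material will be brought to equal protein concentrations in 50 mM ammonium acetate, pH 9, and injected in random order.

**Quality control.** Equivalent portions of extract and redissolved pellet will be compared on a gel to estimate recovery of each histone. Spectra of the processed standard will be checked against unprocessed standard for missing families or added peaks, as for any preparation.

**Analysis.** Spectra will be deconvoluted, and proteoforms will be assigned from intact masses and fragment ions. Each proteoform will be expressed as a fraction of the total signal for its histone family. Age groups will be compared with the animal as the unit of replication. Differences will be reported with confidence intervals, and tests will be adjusted to control the false discovery rate.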